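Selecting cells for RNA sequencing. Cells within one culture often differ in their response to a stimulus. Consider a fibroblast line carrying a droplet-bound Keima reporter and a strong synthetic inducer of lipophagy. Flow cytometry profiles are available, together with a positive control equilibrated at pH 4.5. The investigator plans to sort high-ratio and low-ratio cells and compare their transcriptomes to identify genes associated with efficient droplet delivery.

Validate the gates before sequencing. Abundant lipid cargo can impair lysosomal acidification, placing strong responders in the low-ratio pool, and an artificially acidified control cannot expose this error. Image each pool with LAMP1 and neutral lipid labels, and calculate the proportion of fully enclosed droplets that Keima calls positive. Where that proportion is poor, define responders by enclosure. Assay surface LAMP1 and secreted triglyceride as well, because cells that discharge their lysosomes can also appear unresponsive. The extent of such misclassification is unmeasured and must be established locally.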